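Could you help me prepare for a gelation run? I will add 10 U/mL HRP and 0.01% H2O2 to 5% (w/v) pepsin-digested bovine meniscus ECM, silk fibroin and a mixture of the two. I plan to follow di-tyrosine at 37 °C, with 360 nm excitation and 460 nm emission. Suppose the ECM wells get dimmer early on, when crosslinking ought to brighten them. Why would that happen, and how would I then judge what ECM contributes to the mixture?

Expect that dimming. With both reagents present, this ECM loses fluorescence for about ten minutes, then brightens slightly. Extra peroxide deepens the fall, while without HRP there is only a slight decline at any dose. The cause is unsettled. The reaction may oxidize ECM's own fluorescent groups, or cloudiness, bubbles or light-absorbing products may dim the reading.

Neither your first reading nor a peroxide-free well captures the loss, so subtracting them can give negative curves that obscure the rise.

Give ECM-only wells both reagents, match their concentration to the ECM in your mixture, and read every 5 minutes for 180 minutes. Subtract the value at the bottom of the dip from the ECM curve, and report the drop separately. This discards any crosslinking during the dip, and its accuracy has not been tested against ordinary subtraction.

Zero silk and the mixture at their first readings. Then plot the mixture against the sum of the two component curves, and treat a shortfall up to the drop's size as a possible hidden dip.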